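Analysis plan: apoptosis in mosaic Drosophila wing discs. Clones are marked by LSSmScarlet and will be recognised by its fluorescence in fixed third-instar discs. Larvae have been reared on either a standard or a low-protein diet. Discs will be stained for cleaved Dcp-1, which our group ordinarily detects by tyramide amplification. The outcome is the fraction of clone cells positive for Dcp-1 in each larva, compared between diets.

Detection. Discs scored by native fluorescence will receive no hydrogen peroxide block. A quarter of an hour in just 0.3% at room temperature can eliminate LSSmScarlet emission, so clone cells would be misclassified as unmarked neighbours. Dcp-1 will instead be visualised with a far-red conjugated secondary.

Validation. Pilot discs and buffer-only controls will be imaged before and after processing with matched settings. For each cell, retention will equal background-corrected signal afterwards divided by background-corrected signal beforehand. Scoring will begin only if cell numbers, including weakly labelled cells, are preserved.

Contingencies. If Dcp-1 is too faint, we will pilot a short tyramide reaction without the block, using discs lacking HRP conjugate to assess endogenous activity. Validation will be repeated because the effect of the dilute peroxide in amplification buffer is unknown. If a block is required, both diet groups will have their clones identified by a validated reporter antibody raised in a different species from anti-Dcp-1.

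Calculation. For each larva, double-positive cells will be divided by all clone cells.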